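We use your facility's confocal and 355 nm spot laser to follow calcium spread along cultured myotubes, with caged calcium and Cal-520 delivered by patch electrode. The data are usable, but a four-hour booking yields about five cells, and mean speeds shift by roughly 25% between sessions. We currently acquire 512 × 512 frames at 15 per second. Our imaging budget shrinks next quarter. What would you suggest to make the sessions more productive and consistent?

If voltage control is unnecessary, I would first try intact cells. Load Cal-520 AM with NP-EGTA AM, starting near 5 µM each for 45 to 60 minutes, followed by 30 minutes of washout, all before your booking. Patching and loading probably limit throughput (time one session to check), so that could give you several times as many cells. The electrode may also slow the spread, especially toward itself, because it keeps supplying fresh cage, which chelates calcium. AM loading leaves concentrations unknown, so compare within loading batches and at similar response amplitudes.

Also switch to line scans along the myotube, at about 500 lines per second, or a narrow strip such as 512 × 32. Your frames are 67 ms apart, so a wave travelling at 100 µm/s moves nearly 7 µm between them, and fast events may give only a few points to fit. Calculate speed from half-rise time against distance. Strips are better if cells move or curve.

Next, standardize what drifts between sessions. Hold bath temperature within 1 °C, measure UV power at the objective, and fix the day of differentiation. Run controls and treatments in the same booking, and arrive with settings saved and dishes screened.

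Spend one booking this quarter comparing the two loading methods on the same culture, since the electrode may matter less in cells this large. Faster spread with AM would not mean it has failed, but don't pool the two.

If AM loading disappoints, keep patching, with pipettes pulled beforehand, one aliquoted batch of internal, and a fixed delay after break-in. Shorter, thinner myotubes fill faster but put the electrode nearer the measured path, so keep its distance and direction from the spot constant. Confirm any directional difference in intact cells.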